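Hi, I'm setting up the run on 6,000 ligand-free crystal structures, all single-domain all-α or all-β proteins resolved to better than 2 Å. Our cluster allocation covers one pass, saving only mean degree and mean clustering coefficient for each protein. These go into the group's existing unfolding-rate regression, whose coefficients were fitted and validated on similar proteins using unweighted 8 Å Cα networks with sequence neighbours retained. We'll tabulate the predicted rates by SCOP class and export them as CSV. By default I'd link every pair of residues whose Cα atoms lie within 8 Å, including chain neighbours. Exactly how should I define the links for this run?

We're feeding two numbers into a regression whose coefficients are already fixed, so we need those numbers to mean what they meant during fitting. That fit used unweighted 8 Å Cα networks with sequence neighbours retained, and it was validated on similar proteins. Let's see whether anything in this run breaks that correspondence.

We might worry that chain neighbours add uninformative links. Consecutive Cα atoms sit about 3.8 Å apart, and residues two apart also fall inside 8 Å, so the backbone contributes roughly four links per residue and many triangles regardless of fold. But that contribution was present when the coefficients were fitted. Removing it would lower mean degree and shift clustering, biasing the predictions. Weighting the links or switching to heavy-atom contacts would cause the same kind of mismatch.

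Next we have the two structural classes. Helices are rich in local contacts, while sheets draw more on contacts distant in sequence, so the classes will differ in their network statistics. The regression was validated on proteins like these, though, and grouping its output by SCOP class asks nothing new of the network. The structures themselves pose little difficulty either. With single domains and no ligands, we have no domain interfaces or ligand nodes to decide about, and at better than 2 Å, Cα coordinate errors are generally small beside the cutoff.

Finally, one pass saving only two means leaves us unable to try another definition afterwards. That would matter if we were choosing descriptors or refitting, but these two means are all the table needs.

So the real risk would come from departing from your default, and we should run it as planned. We make each residue a node and place one undirected, unweighted link between every pair of distinct residues whose Cα atoms lie within 8 Å, including chain neighbours.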